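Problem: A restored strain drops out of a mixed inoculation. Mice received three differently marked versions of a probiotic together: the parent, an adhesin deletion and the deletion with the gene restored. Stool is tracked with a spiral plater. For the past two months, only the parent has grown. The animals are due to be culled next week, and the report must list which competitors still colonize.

Action: Sample inside the gut before scoring either competitor as eliminated. Stool counts measure shedding, and a restored strain undetected for months may still rival its parent internally. At the cull, take final stool and separate contents from the upper small intestine, ileum, cecum and colon of every mouse. Weigh and homogenize them, then plate dilutions on each strain's selective medium. Judge colonization and rescue from CFU/g and the proportion of carriers at each site. Verify colony identity wherever gut and stool disagree, and report blank segments with their detection limits.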